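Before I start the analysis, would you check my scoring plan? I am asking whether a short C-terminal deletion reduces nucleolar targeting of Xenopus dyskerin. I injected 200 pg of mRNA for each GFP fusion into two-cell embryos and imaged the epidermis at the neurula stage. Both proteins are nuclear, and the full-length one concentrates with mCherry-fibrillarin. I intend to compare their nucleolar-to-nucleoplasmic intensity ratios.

Your comparison is sound. Tagged dyskerin can give a false negative in full-grown oocytes, where it must join existing nucleoli whose sites are probably already filled. You expressed it in dividing embryos before nucleoli formed, and the full-length protein accumulates, so that concern does not apply. Subtract background, calculate the ratios in cells with similar expression, and compare the constructs across several embryos. A consistently lower ratio means the deleted region contributes to targeting. Check whether it overlaps a partner-binding site before proposing how it does so.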